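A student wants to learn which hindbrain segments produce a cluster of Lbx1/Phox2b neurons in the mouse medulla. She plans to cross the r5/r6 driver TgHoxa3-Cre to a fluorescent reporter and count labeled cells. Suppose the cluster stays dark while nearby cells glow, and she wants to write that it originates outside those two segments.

**Would her conclusion follow?**

No. TgHoxa3-Cre leaves part of r6 unrecombined and can miss entire populations.

**What should she do next?**

She should cross MafB-Cre to the same reporter, verify full r5/r6 coverage at E11.5 with Hoxb4 marking the r6/r7 boundary, and recount.

**What could she write if only MafB-Cre labels the cluster?**

"These neurons probably derive from caudal r6" is fair. "These neurons derive from caudal r6" overreaches until r7 recombination and late Cre expression are excluded. She should keep "probably" and check both.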